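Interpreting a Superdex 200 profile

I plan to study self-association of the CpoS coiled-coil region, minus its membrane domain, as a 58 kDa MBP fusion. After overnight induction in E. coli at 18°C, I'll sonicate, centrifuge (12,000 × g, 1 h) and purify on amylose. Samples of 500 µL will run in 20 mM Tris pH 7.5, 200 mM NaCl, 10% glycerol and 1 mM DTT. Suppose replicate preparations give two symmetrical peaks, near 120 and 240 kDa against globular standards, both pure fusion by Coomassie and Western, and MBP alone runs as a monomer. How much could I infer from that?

Nonspecific aggregation is worth considering, since MBP can keep poorly folded partners soluble. Such material usually elutes in the void volume or as a broad smear, however, and Superdex 200 resolves globular proteins up to roughly 600 kDa. Two reproducible, symmetrical peaks well inside that range argue for discrete species. Their purity makes a bound E. coli protein unlikely, and monomeric MBP points to the CpoS region as the source of association.

Dividing the apparent masses by 58 kDa gives about two and four subunits. The column measures hydrodynamic size, though, and an elongated coiled coil elutes earlier than a globular protein of equal mass. The actual subunit numbers could therefore be lower, and SEC-MALS would establish them.

You could reasonably infer that the CpoS coiled-coil region self-associates into discrete oligomers in this buffer, with a profile consistent with dimers and tetramers, although that exact assignment remains provisional.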